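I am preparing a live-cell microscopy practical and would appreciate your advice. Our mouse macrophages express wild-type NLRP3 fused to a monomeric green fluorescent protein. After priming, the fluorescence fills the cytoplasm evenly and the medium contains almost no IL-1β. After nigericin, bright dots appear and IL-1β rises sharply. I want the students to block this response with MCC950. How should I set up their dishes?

Dots like these form when a stimulus activates NLRP3 and the protein assembles into signaling complexes. Similar dots can be forced by an oligomerizing tag, and when those signal without a stimulus, MCC950 may fail. Your fusion is diffuse and silent until nigericin is added, so the tag is not driving assembly and routine pretreatment is appropriate.

1. Prime four dishes per group with LPS as you normally do.
2. Give two dishes 10 µM MCC950 and two matched vehicle, then wait 30 minutes.
3. Add nigericin to one dish from each pair, leaving the drug in place.
4. Image all four with identical settings, and collect the medium at your usual endpoint.
5. Have the students measure IL-1β and calculate 100 × treated/vehicle for the stimulated dishes. The unstimulated pair shows the background and any effect of the drug alone.

Expect the drug to remove most of the IL-1β release, and use that as the main measure of inhibition. Rehearse once beforehand to check the stock and timing.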